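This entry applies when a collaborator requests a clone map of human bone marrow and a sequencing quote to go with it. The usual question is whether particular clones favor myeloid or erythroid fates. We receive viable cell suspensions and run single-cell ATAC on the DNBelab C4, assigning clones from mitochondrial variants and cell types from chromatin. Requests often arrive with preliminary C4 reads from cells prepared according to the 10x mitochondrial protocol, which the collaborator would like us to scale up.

1. **Replace formaldehyde with methanol before quoting.** Clone assignments depend on mitochondrial coverage. On C4, the 10x formaldehyde treatment gives a severalfold lower mitochondrial share and weaker transcription start site enrichment, possibly because crosslinks inhibit PCR after encapsulation. Scaling it up wastes reads and risks missing clones.

2. **Fix the cells whole.** Suspend washed cells in 1 mL of precooled absolute methanol and hold on ice for 10 minutes. Nuclei isolation would lose most of the lineage markers.

3. **Remove the fixative.** Pellet at 300 × g, resuspend gently in 1 mL of cold PBS, and pellet again. All spins last 5 minutes at 4°C.

4. **Permeabilize mildly to retain mitochondrial DNA.** Use 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40 for 10 minutes on ice. Add no Tween-20 or digitonin.

5. **Wash to stop lysis.** Add 1 mL of that buffer made at pH 7.4 without NP-40, spin at 400 × g, and repeat twice. Resuspend in PBS with 1% BSA, count with DAPI, and tagment.

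6. **Pilot the preparation.** Evidence for methanol is slim, and yields differ among cell types. Aggregate peaks should closely match a nuclei control at similar depth. Because leakage can mimic kinship, run a human–mouse mixture, aiming for under 1% mitochondrial contamination and around 2% mixed droplets.

7. **Quote from the pilot.** Mask nuclear copies of mitochondrial DNA before alignment so that they do not divert reads. Each cell needs mapped read pairs equal to desired depth × 16,569 / (mitochondrial fraction × usable bases per pair × nonduplicate fraction). Ensure that several thousand unique nuclear fragments remain for cell typing.

8. **Build clones from credible variants, then compare fates.** Depth alone does not make very rare calls trustworthy. Those below a few percent need validation by something more sensitive than Sanger sequencing.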